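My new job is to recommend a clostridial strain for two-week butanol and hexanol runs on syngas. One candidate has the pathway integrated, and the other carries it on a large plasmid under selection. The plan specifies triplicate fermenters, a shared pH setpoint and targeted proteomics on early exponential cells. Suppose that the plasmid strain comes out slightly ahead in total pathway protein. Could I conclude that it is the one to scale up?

I would be turning a small early lead into a forecast. That works only if the candidates follow similar courses afterwards, and one point tells me nothing about either course. A falling quantity and a rising one look alike near where they cross.

My two pathway totals could be at just such a point, with most of the fortnight to come. All I could say is that the plasmid strain starts a little higher. Recommending it on that basis might send the weaker producer to scale-up.

There is a specific reason to expect an error in that direction. Plasmid-borne expression can decline between early growth and stationary phase while an integrated copy gains, and keeping the antibiotic in doesn't necessarily prevent it. The support is limited and the explanation unknown, so I can't assume that the integrated strain wins either. I need to sample after they have had a chance to diverge.

I'll ask for a pilot to map density, pH and products, then shift the harvest to each strain's entry into stationary phase, with gas still supplied and density not yet falling. I'll match antibiotic exposure if resistance allows. My recommendation will rest on those later samples and the final titers, with titers settling any disagreement.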